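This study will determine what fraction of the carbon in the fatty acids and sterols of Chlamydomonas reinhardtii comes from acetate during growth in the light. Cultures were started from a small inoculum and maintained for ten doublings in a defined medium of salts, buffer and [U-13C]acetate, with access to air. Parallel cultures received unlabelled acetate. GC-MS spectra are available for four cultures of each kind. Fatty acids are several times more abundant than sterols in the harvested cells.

The analysis will compare 13C enrichments directly. A difference in abundance can mislead when a large store of old or scavenged lipid dilutes newly incorporated tracer until it cannot be distinguished from natural background. In that case a flat signal may conceal active synthesis, and 14C counting is needed. These cultures had no lipid to scavenge, and ten doublings leave the inoculum contributing only about a thousandth of the final biomass. Essentially all of both pools was therefore made in the presence of tracer, and no radiolabel experiment is required.

The work will proceed in five steps.

1. Each fatty acid methyl ester and sterol will be identified by its retention time and spectrum. Saturated or overlapping peaks will be rerun or excluded before enrichment is calculated.

2. Isotopologue intensities will be corrected for atoms added during derivatisation and for natural isotopes of elements other than carbon. The 13C atom fraction will be the intensity-weighted mean number of heavy carbons divided by the number of lipid carbons in the ion.

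3. The fraction of carbon derived from acetate will be calculated as (sample atom fraction − control atom fraction) divided by (tracer atom fraction − control atom fraction). The tracer value will come from the supplier's certificate.

4. Each species will be plotted separately. Class averages will be weighted by the amount of carbon in each species.

5. The difference between fatty acids and sterols will be calculated within each labelled culture and reported as a mean with a 95% confidence interval, treating the culture as the unit of replication.

A lower value in either class will be read as a smaller proportional contribution from acetate, with the balance coming mainly from carbon dioxide in the air. The estimates will include any acetate carbon that was respired and then fixed again, and they will apply to these lighting and aeration conditions.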